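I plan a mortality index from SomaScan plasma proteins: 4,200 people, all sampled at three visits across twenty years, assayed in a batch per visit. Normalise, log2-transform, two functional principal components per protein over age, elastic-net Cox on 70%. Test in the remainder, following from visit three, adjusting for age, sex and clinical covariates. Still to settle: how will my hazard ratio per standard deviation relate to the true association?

Your protein first passes from blood into a freezer, where the earliest samples may wait much longer than the latest, and then into an aptamer assay with its own batch response. Storage and batch could therefore shift a protein between visits and look like a trajectory. But everyone contributes to all three batches, so a multiplicative shift becomes the same additive offset for everyone after the log transform. It can distort the mean curve and, because you align by age, leak into the component scores. That leakage depends mainly on age at sampling, which your age adjustment largely absorbs. To manufacture an association, the error would have to track later mortality among people of the same age, as it might if plates were arranged by health status. Nothing you describe suggests that.

Next, three noisy readings are compressed into two scores, and the elastic net discards or shrinks many of those. Some real signal is left behind, probably making the index somewhat less prognostic than an ideal one. Noise fitted in training does not inflate the test estimate, provided the components, tuning and weights come from the 70% and are then frozen. Shrinkage of the overall scale disappears when you express the index per standard deviation.

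Finally, only people who survived and attended all three visits reach the model. Starting follow-up at visit three correctly avoids crediting them with guaranteed survival time, and it defines the population your result describes.

Your held-out hazard ratio should therefore be an approximately unbiased estimate of this index's adjusted association with mortality among such survivors. It will probably be smaller than the training estimate, and somewhat smaller than that for perfectly measured trajectories. With 1,260 test participants and, for illustration, 300 deaths, the 95% interval would be roughly 12% either way. You can proceed as planned, though the curve shapes should not be read as pure biological ageing.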